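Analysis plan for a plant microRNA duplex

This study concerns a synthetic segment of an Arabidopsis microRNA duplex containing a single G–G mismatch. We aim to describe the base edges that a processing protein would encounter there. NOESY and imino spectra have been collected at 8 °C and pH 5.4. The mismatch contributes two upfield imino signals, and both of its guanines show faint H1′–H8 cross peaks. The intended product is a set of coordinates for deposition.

A quick anti–anti model with two bonded iminos could display the wrong edges, because exchange can blur a syn NOE and cold acid preserves exposed imino signals. We will therefore provisionally assume a Hoogsteen pair alternating between syn–anti and anti–syn, with only the anti imino bonded. To test it, we will substitute N1-methylguanosine for one guanine and seek a C8 resonance roughly 4 ppm downfield of helical anti values. We will accept the analogue as representative only if the syn imino disappears and the others scarcely shift. Each orientation will then receive separate coordinates.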